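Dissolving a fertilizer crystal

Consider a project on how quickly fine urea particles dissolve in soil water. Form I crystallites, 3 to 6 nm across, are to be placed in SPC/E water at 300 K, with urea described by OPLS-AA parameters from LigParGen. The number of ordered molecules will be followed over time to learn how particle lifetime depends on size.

A dissolution curve arises as molecules lose their lattice order and diffuse away. It measures dissolution only if the model crystal would otherwise stay ordered. With LigParGen parameters, form I can collapse unaided into an amorphous solid, although the evidence goes no further than one visual inspection. Minimized cell lengths and cohesive energy can still look right. Concentrated solutions also come out too dense and can become nearly immobile. Despite the name, this is effectively another force field than tabulated OPLS-AA.

Replace every urea parameter with those of tabulated OPLS-AA or GAFF-D3, the urea-tuned GAFF using RESP-D3 charges. Simulate the periodic, water-free crystal for about 10 ns under ambient conditions, letting its three axes adjust separately. Require intact experimental packing, stable lengths close to measured ones, and equal averages for a and b. Then test solution density and diffusion against experiment.

Lifetimes depend on cohesion and diffusion, both of which GAFF-D3 reproduces better than tabulated OPLS-AA. Build the crystallites with GAFF-D3 after it passes these tests.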